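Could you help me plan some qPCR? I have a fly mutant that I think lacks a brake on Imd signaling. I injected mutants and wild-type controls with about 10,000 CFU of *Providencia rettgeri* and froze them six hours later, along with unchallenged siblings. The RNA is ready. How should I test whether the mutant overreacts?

The usual first choice is Diptericin, but under these conditions it can look completely normal despite a missing negative regulator. Measure *Attacin D*, which depends only on Imd here and can still rise, and compare it with infected wild type.

Don't rely on *Defensin*. Its additional Toll input in this infection can hide a repressor of Relish-only transcription. Such dependencies shift with the stimulus, so retest them if you change bacteria.

Results differ between labs, so check that your readout exceeds wild type in infected *pirk* mutants, which lack a known brake.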